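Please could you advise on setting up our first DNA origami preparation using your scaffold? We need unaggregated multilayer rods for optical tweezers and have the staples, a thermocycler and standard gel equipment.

I'd begin with a small magnesium screen, then scale up the condition that gives the cleanest monomer band. First check that the scaffold variant on your tube matches the one your staples were designed for, as the common M13 derivatives aren't interchangeable. If your rod has a published recipe, start from that.

Otherwise, set up 50 µL reactions with 20 nM scaffold, 200 nM each staple, 5 mM Tris at pH 8, 1 mM EDTA and 5 mM NaCl, at 10, 12, 14, 16, 18, 20 and 22 mM MgCl2. With the heated lid on, hold at 67 °C for 15 minutes, step from 65 to 50 °C at 30 minutes per degree, then cool quickly to 4 °C. Folding often finishes within a narrow part of that range, and keeping finished rods warm can encourage aggregation. Once you've chosen the magnesium, try shorter programs and compare them on a gel: 65 to 58 °C may suffice for a square-lattice rod, while other designs can fold lower. Rods readily stack end to end, so use end staples with overhangs of four or five thymines, or omit those that carry no handles.

Run the products beside bare scaffold on 1.5 to 2% agarose, with 0.5× TBE and 11 mM MgCl2 in both gel and tank, at about 70 V for two to three hours in an ice bath. Choose the lowest magnesium giving a sharp leading band above the free staples. A smear suggests incomplete folding, so try an hour per degree and extend down to 40 °C, keeping a two- or three-day ramp as a last resort. A ladder suggests stacking, while material in the well usually calls for less magnesium or scaffold. For either, also try ending the ramp earlier.

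For tweezers, I'd purify from the gel, which removes both multimers and free biotin or digoxigenin staples that would compete for your beads. Cut out the band under blue light, crush it and spin it through a gel-extraction filter. Recovery is modest but usually ample. PEG precipitation is better for larger quantities, although it retains aggregates.

Store at 4 °C in low-binding tubes with about 10 mM MgCl2, and avoid vortexing. Check the shape by TEM or AFM if you can. For rods with several biotins, add dilute origami to streptavidin beads, since free streptavidin can crosslink them.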